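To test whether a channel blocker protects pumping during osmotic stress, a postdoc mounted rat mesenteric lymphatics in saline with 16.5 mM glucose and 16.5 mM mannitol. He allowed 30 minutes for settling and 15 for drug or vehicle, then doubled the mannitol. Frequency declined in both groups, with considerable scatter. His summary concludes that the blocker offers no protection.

These vessels had already spent 45 minutes in mannitol when the challenge began. In rat diaphragm, that mixture preserves frequency reliably for only about 20 minutes. The limit for mesentery needs measuring, so drift could be hiding a drug effect.

He should begin by comparing his glucose with about 5 mM, as levels in the low twenties inhibit some lymphatics. Using non-suppressive levels throughout, he should record 5 minutes in glucose-only saline, exchange part of the glucose for mannitol at equal osmolarity, and follow frequency for 20 minutes beside unswitched vessels. The time over which they agree is his limit.

Settling and drug loading then belong in glucose-only saline. Mannitol should enter only for a 5-minute baseline and one challenge, both inside that limit, with drug or vehicle maintained. Each group needs minute-by-minute counts and time-matched mannitol controls.

Changing to sorbitol would not rescue the longer schedule. At these doses it slows diaphragmatic vessels by roughly 20 to 50% without any osmotic change, making apparent protection hard to interpret.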